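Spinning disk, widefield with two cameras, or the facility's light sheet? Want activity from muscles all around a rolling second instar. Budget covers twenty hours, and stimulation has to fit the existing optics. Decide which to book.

Book the two-camera widefield. Rolling brings each muscle past the objective, while spinning disk stacks and conventional light sheets are generally too slow. You'll sacrifice a clean simultaneous view of the far side, so each roll shows mainly contraction or relaxation. Choose the light sheet only if it's a SCAPE-style system that takes unrestrained larvae at about ten volumes per second.

Use the cameras for GCaMP and a coexpressed red reference to correct for motion. Start at 4x, 50 to 100 frames per second and exposures of 5 ms or less, in a shallow water chamber.

Trigger rolls with water at about 42 to 45°C, which needs no optical changes. Optogenetic nociceptor activation through the objective tends to show mostly contraction, probably because larvae roll toward the stimulated side. Spend two hours piloting (check that you capture both phases), fourteen collecting and keep four spare. Test the chamber and stimulus under a dissecting scope before paying for any time.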